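A hasty reader, seeing slow-growing mutant cells occupy more of a developing fly wing after treatment, would announce a rescue. Yet these cells cover more tissue in females anyway, for reasons unknown. If nobody sexed the larvae, a surplus of females could account for the whole improvement.

A similar mistake arises with scaffolds made from pig intestine. Blood vessel cells survive better on its smooth region than on the wrinkled region alongside. Cut the sheet lengthwise to compare two detergents, and the poorer one may win by receiving the smooth half. In both cases, unequal ingredients in the samples masquerade as an effect.

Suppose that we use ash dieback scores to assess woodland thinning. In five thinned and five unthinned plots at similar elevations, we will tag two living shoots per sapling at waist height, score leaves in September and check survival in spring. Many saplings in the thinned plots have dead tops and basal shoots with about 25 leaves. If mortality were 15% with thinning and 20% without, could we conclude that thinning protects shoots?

Shoot class corresponds to the sex of the larvae, and, like the gut region, it is unevenly divided between treatments. Waist-high tags will catch more collar sprouts in thinned plots. If ordinary shoots died at 20% everywhere, and a quarter of the thinned sample were sprouts that all survived, pooled mortality would be 0.75 × 20%, or 15%. The entire benefit could be spurious.

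This is plausible because very vigorous ash shoots, those with more than 20 leaves, can show much less necrosis and mortality even on the sickest saplings. The observation is unexplained and rests on few shoots, so it supplies no correction factor.

Tag two branch terminals per sapling, and record origin, leaf count and crown dieback. Compare treatments using ordinary shoots, allowing for crown status and grouping by tree and plot. Analyse vigorous shoots separately, then refit with them included to see how far they move the estimate.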